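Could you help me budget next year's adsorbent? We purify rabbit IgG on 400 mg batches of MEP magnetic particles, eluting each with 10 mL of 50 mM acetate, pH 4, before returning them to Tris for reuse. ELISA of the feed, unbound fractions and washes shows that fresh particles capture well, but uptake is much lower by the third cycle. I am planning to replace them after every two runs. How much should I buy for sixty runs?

First, elute a used batch in 20 mL of 0.5 M acetate, pH 4, because your particles may simply still be full of antibody. Use roughly 0.08 M sodium acetate plus 0.42 M acetic acid, adjust the pH, mix thoroughly for ten minutes, and repeat.

You currently elute at 40 mg/mL. Even at half that concentration, 50 mM acetate can leave four fifths or more attached, which would resemble wear in later cycles. Further acidification probably won't clear it. Two stronger elutions at 20 mg/mL may remove around nine tenths, though less cleanly.

Not every lab sees this benefit, so check 0.05–1 M acetate on freshly loaded aliquots at 20 mg/mL. Divide eluted IgG by feed minus unbound minus wash IgG, using your ELISA, and look for albumin by SDS-PAGE. Keep the mildest buffer that gives the release you need.

Then cycle one fresh batch under those conditions and count the acceptable runs, N. Round 60/N up and buy 0.4 g for each batch, plus a reserve. Your present plan requires 12 g, which may be far too much.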